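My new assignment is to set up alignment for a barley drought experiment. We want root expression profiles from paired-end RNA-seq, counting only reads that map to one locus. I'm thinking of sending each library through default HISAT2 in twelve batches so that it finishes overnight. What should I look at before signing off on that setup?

Most people would compare alignment rates, but those hide the change. On deep human 100-base pairs, batching like this makes HISAT2 2.1.0 label some multimappers unique, adding 1–2% to unique reads and cutting secondary alignments by up to about a tenth. That doesn't imply better placement.

For barley I must measure the size myself. I'll align one typical library in twelve batches and twice undivided, with matching settings, then compare unique reads, secondary alignments, positions and expression. If differences exceed rerun noise and matter to our profiles, I'll leave the libraries undivided.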